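An ecologist would naturally assume that more "plant pathogen" DNA in a pot of grass means more disease pressure on the grass. Yet the category covers parasites of any plant, and the rise can come from one fungus that probably lives on overlooked moss.

Water microbiologists make a similar assumption when they count colonies surviving a disinfectant as mycobacteria. In stagnant water, so many other organisms survive that they can dominate the plate. Both totals bear the name of just one of their ingredients.

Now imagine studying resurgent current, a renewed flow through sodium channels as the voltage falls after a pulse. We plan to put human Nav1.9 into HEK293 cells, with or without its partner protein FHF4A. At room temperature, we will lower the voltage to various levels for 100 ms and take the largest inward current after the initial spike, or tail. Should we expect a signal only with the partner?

That measurement also admits all comers. Its moss, or stray colony, is a lasting current that builds over tens of milliseconds without any FHF. This is probably "window current", from recovered channels reopening. Both groups can therefore look positive, making the partner seem dispensable.

The resurgence that FHF produces comes much sooner, cresting at about 2 ms. Measure it from roughly 4 ms, when control tails have faded, and stop before the slow current builds. Give that late current its own column. It shouldn't be labelled resurgent, or subtracted from a peak that largely precedes it.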